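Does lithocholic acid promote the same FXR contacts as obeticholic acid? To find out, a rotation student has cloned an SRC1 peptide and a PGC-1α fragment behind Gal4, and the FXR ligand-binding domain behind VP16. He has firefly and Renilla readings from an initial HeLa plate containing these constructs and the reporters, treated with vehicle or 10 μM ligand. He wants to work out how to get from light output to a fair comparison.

Firefly light arises when a Gal4–coactivator on the reporter captures VP16–FXR. Dividing by Renilla adjusts for transfection, leaving a ratio R made up roughly of background plus a contribution from recruited receptor.

That contribution depends on more than ligand. FXR dimerizes with RXR, and dimerization, ligand binding and coactivator binding influence one another. Gal4 replaces only the need for receptor DNA binding. If overexpressed FXR outnumbers available RXR, recruitment may remain buried in background. Lithocholic acid can then look inactive with SRC1, and even obeticholic acid can look inactive with PGC-1α. No calculation recovers that missing signal, so the remedy belongs in the transfection.

1. Supply about 5 ng RXRα plasmid, fused to neither Gal4 nor VP16, per well of a 96-well plate. Combine it with 5 ng VP16–FXR, 5 ng Gal4–coactivator and 50 ng UAS–firefly reporter. Include 1 ng Renilla plasmid if the Gal4 vector lacks it.
2. Because that RXR amount is borrowed from transactivation assays, vary it and include zero, making up the difference with empty vector. Do this for both coactivators.
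3. Wait 24 hours, treat every mix with vehicle or either bile acid, and measure after another 24 hours.
4. Calculate fold change = R(ligand) / R(vehicle) within each mix. Examine R(vehicle) separately, since RXR might shift the denominator.
5. Adopt the lowest RXR dose producing a clear, reproducible response, and use it for both ligands. If obeticholic acid stays flat, check RXR before uptake, as these unconjugated acids should need no added transporter.
6. Replace VP16–FXR with empty VP16 while retaining RXR, to confirm that induction requires FXR.

The result describes recruitment with RXR present, and RXR may itself touch the coactivator. The shortage model remains a plausible explanation, with evidence limited to one cell line and two coactivator constructs. It predicts no fixed gain, so the wells without added RXR must show whether his constructs benefit.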